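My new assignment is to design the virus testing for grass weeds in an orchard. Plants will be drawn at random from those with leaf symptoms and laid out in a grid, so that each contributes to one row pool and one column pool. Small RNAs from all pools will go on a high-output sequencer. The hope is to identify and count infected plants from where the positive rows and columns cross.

The grid assumes that an infected plant lights up both its pools. I cannot count on that. Deep sequencing of pooled grasses can miss a virus even when most of the plants are RT-PCR positive, and can lose more than half of the pool detections overall. If, as seems most likely, the trouble is that some infected plants yield very few viral small RNAs, then putting such a plant in two pools just gives me two chances to miss it. Nor can a bright row calibrate a dark one, as viral reads do not follow the share of positives.

First I need a separate extract and a spare piece of leaf from every plant. The rows and columns can be mixed from aliquots.

I will use the sequencing for discovery, where its positive calls are sound, and gather candidates from the entire grid. For flagging, I can ask for two out of three: one or more contigs, coverage above 60% of the genome, and above 200 reads per million. That last figure is a million times mapped reads over total sequenced reads, counting duplicates and permitting one mismatch. These are conventional lines, so anything crossing only one stays on my list.

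Then comes the essential part: RT-PCR for each candidate on every row and column, however blank its library. I will include a positive control and an extraction blank, and sequence the amplicons to catch host products of the same size. An unexpected positive sends me back to the spare leaves. If it does not recur, I will set it aside as possible contamination.

Every plant in an RT-PCR-positive pool then gets its own test. I will give positives over plants tested with a binomial interval, stating that it refers to symptomatic weeds rather than the whole orchard. Pools negative both ways go down as undetected by either assay. I will take the count from the individual tests and drop the plan to read it off the sequencing grid.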